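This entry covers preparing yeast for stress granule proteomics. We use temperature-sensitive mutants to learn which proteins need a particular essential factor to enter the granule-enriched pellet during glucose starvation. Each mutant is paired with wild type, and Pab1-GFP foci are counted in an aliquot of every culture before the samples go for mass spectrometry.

The customary hour at 37°C can itself inhibit granule assembly, leaving the reference pellet with few granules to compare.

1. Resuspend cells in prewarmed 37°C medium for 10 minutes, so inactivation starts promptly and exposure stays brief.
2. Starve them warm for 10 minutes, because granules may be resolving by 30.
3. Confirm that wild type forms foci nearly as well as unshifted cells, since these timings are provisional.
4. If it does not, shorten or cool the shift. Extra starvation leaves the cause untouched.
5. For stubborn alleles, try 33°C for an hour, which still permits assembly.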